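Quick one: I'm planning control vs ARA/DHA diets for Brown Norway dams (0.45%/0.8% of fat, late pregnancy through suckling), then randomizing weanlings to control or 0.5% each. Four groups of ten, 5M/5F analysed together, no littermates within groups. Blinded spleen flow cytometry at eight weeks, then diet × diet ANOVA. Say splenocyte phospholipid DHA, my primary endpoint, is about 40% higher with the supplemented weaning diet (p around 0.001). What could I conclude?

You could conclude that the ARA/DHA weaning diet raises splenocyte phospholipid DHA by about 40% at eight weeks, averaged over maternal diets and sexes.

Randomizing the weanlings makes that causal, and the factorial design balances maternal diet across the comparison, giving you twenty rats per weaning diet. Shared litters could exaggerate significance if siblings were counted as independent replicates within a group, but you've avoided that. Sex is balanced too, so pooling won't create the difference. The size is plausible, since dietary DHA readily enters lymphocyte membranes over about five weeks of feeding. Your interaction term will indicate whether the increase depends on what the dams ate.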